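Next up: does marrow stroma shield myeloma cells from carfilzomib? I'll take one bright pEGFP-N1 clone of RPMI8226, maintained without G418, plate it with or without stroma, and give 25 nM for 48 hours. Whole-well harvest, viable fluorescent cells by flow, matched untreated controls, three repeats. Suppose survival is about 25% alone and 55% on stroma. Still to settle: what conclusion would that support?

The difference to explain is 2.2-fold. Strong EGFP expression or clonal selection could shift carfilzomib sensitivity, but EGFP is stable and probably adds little proteasome load beside this line's light-chain production. The same clone is also used in both arms, so a baseline shift would not create the stromal effect.

Without G418, expression can drift, but in an integrated clone this usually takes weeks, compared with roughly one or two doublings here. Existing nonfluorescent cells cancel against matched controls. Over half the survivors would have to go dark in just one treated arm to explain the gap, which is implausible. Dead cells, meanwhile, lose soluble EGFP and are excluded.

Stroma could also consume drug. Roughly, 1 mL at 25 nM contains 25 pmol, whereas 100,000 stromal cells with a million proteasomes each offer under 1 pmol of preferred binding sites. Depletion by binding should be small, and carfilzomib engages its myeloma target within about an hour.

The result supports stromal protection of this RPMI8226 clone, with viable cell recovery rising from about 25% to 55% of matched controls after 48 hours at 25 nM. Whether contact or soluble factors are responsible, and whether other myeloma cells behave similarly, remain separate questions.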